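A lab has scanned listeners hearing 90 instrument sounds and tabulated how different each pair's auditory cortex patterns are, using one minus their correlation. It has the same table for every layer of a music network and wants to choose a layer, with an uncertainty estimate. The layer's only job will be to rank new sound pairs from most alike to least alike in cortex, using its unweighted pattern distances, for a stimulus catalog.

A quick single-metric choice would overstate certainty if it were presented as the region's counterpart in the network, since regression can suppress irrelevant units that unweighted distances retain. Here, though, the intended use fixes the metric.

Each pair yields a cortical distance b and a layer distance d(L). The catalog uses the ranks of d(L) directly. Without ties, Spearman's ρ = 1 − 6Σ(rank difference)²/[n(n² − 1)] for n pairs, so minimizing squared ranking error means maximizing ρ. Choose that layer, bootstrap listeners, and score it on held-out sounds. No regression comparison is needed.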